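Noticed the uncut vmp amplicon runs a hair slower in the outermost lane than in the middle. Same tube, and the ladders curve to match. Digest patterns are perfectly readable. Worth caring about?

No, that's ordinary gel smiling. The sample came from the same tube and the ladders bend with it, so the shift comes from the gel and says nothing about your vmp amplicon. The middle usually runs a little warmer than the edges, which lets DNA move faster there, and small differences in gel thickness or field can add to it.

With readable digests, there's no reason to repeat anything. Just size each band against the nearest ladder, following the curve, and keep the uncut control next to its digests.

It would only matter if you wanted to call a small size difference between variants on opposite sides of the gel. For that comparison, put them in adjacent central lanes with a ladder on either side. If it's still close, load a mixture of the two in one lane, where a doublet shows that the difference is real.

Should you want a straighter gel for a figure, leave the outermost lanes unused, cast on a level surface, and run at about 4 to 5 V per cm of electrode distance with 3 to 5 mm of fresh buffer over the gel. Otherwise, carry on as you are.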